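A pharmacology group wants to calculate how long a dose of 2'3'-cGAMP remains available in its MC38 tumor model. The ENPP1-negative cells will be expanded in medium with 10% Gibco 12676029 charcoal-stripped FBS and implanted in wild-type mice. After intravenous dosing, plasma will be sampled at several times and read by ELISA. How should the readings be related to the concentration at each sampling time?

Each reading equals the concentration at the moment of sampling, multiplied by the fraction that survives handling, divided by the dilution factor. Recovering the first quantity requires a surviving fraction close to one and a dilution that lands on the standard curve.

In a dish of ENPP1-negative MC38 cells with this stripped serum, 100 ng/mL cGAMP lasts overnight unaided. Expecting destruction there leads to needless inhibitor and too little dilution. These samples, though, come from mouse blood. Hydrolysis in the circulation is rapid, whatever medium the tumor cells grew in, and the animal's ENPP1 can keep working in the collection tube.

The conventional precautions therefore follow. Rapid loss in the animal calls for early sampling times and less dilution at later ones. Continuing loss in the tube calls for stopping the enzyme at collection, and an inhibitor is a workable way to do that. With handling losses suppressed, plasma concentration is approximately the reading times the dilution factor.

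Draw the blood directly into a saturating amount of ENPP1 inhibitor, and separate the plasma promptly.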